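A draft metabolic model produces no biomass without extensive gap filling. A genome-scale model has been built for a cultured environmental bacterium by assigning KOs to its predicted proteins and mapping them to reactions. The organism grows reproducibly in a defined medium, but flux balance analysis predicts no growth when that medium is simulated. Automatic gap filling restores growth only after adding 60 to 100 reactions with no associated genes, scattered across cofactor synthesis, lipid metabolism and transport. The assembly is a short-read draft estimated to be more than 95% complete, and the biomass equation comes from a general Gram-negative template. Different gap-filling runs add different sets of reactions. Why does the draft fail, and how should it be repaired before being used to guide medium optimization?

The likeliest cause is information lost between proteins, KOs and reactions, compounded by a biomass equation demanding compounds the organism never makes. KO mapping misses divergent enzymes, covers transport poorly and leaves generic lipid metabolites disconnected. Missing sequence is probably minor. Gap-filling runs differ because many solutions have similar costs.

First check exchange bounds against the medium recipe, including trace metals, then maximize production of each biomass component separately. For each blocked component, ask whether it belongs, correcting quinones, lipids and LPS from data on the organism or its relatives. If supplying a medium nutrient directly to the cytosol restores production, the gap is transport. Otherwise, trace the pathway for mismatched identifiers, wrong directionality or missing enzymes.

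Rebuild with gapseq or CarveMe for comparison, and pursue remaining gaps using subthreshold KofamScan hits. For each unannotated protein, collect hits with an e-value of at most 1e-5 and a bit score of at least half the profile's threshold, and accept a KO only if they all name the same one. These enzymes may act on related substrates, so check them with eggNOG-mapper and gene neighborhoods. Resequence only if gaps coincide with contig breaks. Then gap fill on the defined medium, weighting by sequence evidence and flagging every reaction without a gene. Run MEMOTE and confirm that the model cannot make ATP with uptake closed.

Before optimizing, constrain substrate uptake with measurements and test against carbon source and nutrient omission experiments not used in fitting. Keep a few dozen alternative gap-filled models, prioritize predictions they share, and settle disagreements in culture, especially for vitamins.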